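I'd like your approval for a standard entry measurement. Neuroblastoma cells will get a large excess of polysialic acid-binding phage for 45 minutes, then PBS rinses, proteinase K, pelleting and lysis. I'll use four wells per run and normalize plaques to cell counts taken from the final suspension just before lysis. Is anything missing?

Losing cells during handling is the usual fear, but your final count covers that.

What catches my attention is that the assay collects from both sides of a membrane while reporting on one. Unresolved neighbours then swell the total. Microscopists face the mirror image when a confocal focus reaches below the membrane and internal receptors get counted as surface ones.

For you, attached phage would be read as entry, and little is needed. If the outside pool is a hundred times the inside one, leaving 1% doubles your answer.

Proteinase K inactivates this phage only partly, even at high concentrations. Don't switch to acid, which can hurt the cells before it clears them. Use the receptor itself to release the phage. Apply 1 mg/mL soluble polysialic acid in fresh medium three times, for five minutes each at 37 °C, and follow with five PBS washes. Process companion wells without lysis and subtract their titer. If it is more than a small fraction of the lysed titer, add rounds or competitor.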